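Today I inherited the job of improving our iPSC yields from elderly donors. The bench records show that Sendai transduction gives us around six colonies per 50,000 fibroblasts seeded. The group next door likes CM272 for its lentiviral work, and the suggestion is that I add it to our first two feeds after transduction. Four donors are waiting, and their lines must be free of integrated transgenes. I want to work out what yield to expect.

Every colony in those records depended on Sendai continuing to replicate its RNA and supply the factors. CM272 only makes chromatin easier for those factors to bind. Since it also induces type I interferon response genes, it may remove the very supply it is meant to assist. My forecast for the combination therefore has to include zero, and more plates will not insure against that. Success next door tells me little, because an integrated lentivirus needs no RNA replication.

I will reprogram all four donors without the drug, sizing each run at six colonies per well. If that is inadequate, I will move to episomal plasmids and add CM272 after transfection, starting from 200 nM for 48 hours. Dosing before Sendai is untested and could leave the cells already defended.

The failure rests on thin evidence, and interferon is only the likely cause, so I can justify a small check on surplus cells. I will measure OAS1, MX1 and MX2 after dosing, then follow three wells each of drug and vehicle. If vector RNA drops during week one while treated cells stay healthy, I will suspect restriction rather than toxicity.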